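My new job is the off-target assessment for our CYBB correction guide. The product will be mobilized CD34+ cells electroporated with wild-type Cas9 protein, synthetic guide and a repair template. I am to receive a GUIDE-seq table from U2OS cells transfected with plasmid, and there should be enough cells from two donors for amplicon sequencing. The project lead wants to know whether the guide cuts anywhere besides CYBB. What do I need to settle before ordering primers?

A cell-line GUIDE-seq table can omit sites that ribonucleoprotein edits in CD34+ cells. Every entry could come back at background while rare indels sit at loci that only prediction would have nominated. So my biggest decision is what goes on the primer order.

I'll search the genome with COSMID, permitting up to three mismatches across the 19 bases nearest the PAM, and add every candidate to the table. That means dozens of amplicons. I won't prune by rank or by lack of editing in U2OS, since neither clears a site in our product.

Each donor's cells need splitting into replicate edits under product conditions and a mock treatment. I'll deep-sequence everything and call a site edited when it repeatedly exceeds that donor's mock.

Negatives will be reported as no detectable indels at the sequenced sites, with the enzyme and detection limit. A positive will mean repeating the panel with high-fidelity Cas9 and rechecking CYBB correction. I'll run the search today and order primers for both lists.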